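Dear Mara,

When does a pellet contain more than its label says? Vesicles collected from flavivirus-infected cultures come down with virus particles, whose RNA then passes for vesicle cargo. Researchers remove it with moderate heat and an RNA-digesting enzyme, treat controls alike, and confirm that the vesicles survive. Whatever a method can't separate from its target gets added to it, however often you repeat the measurement.

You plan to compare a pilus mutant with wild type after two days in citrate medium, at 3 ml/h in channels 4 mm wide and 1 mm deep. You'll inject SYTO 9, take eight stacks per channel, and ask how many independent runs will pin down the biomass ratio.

Your unwanted passengers are unattached cells, which so slow a stream can leave beside the real biofilm. They can make a severe defect look moderate, and extra runs would only tighten the error bars around that wrong ratio.

Spend your first run on removal, which for you means shear. Increase the flow through spare wild-type channels until drifting cells are gone and biomass steadies, with established structures intact. Thereafter, flush every channel for the same time at that rate. Add propidium iodide to your stain to check that surviving clumps are alive, and choose your replicate number from the run-to-run variation in flushed channels.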